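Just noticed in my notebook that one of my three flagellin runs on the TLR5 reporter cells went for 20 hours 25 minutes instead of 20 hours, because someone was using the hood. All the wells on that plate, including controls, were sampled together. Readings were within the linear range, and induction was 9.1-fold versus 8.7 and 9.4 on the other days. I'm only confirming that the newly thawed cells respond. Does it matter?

No, it doesn't matter, and you can keep the run. An extra 25 minutes is about 2% of a 20 hour incubation, the controls had the same extra time, and the readings were within the linear range. Your 9.1-fold induction also sits between the other two results.

Together, the three runs average about 9.1-fold with a standard deviation of roughly 0.4, which is very good agreement for a cell assay on separate days. Leave the actual time in your notebook and go ahead with your experiments, as the thawed cells clearly respond.

If you haven't already, freeze a few vials while the passage number is low, and note the flagellin lot and concentration as a benchmark for the next thaw.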